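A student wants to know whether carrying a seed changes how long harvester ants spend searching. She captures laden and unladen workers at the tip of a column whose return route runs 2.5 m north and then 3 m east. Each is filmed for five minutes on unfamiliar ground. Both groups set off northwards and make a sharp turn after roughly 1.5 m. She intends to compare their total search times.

Question 1. The usual approach counts everything after the first sharp turn as search, which can wrongly include homeward travel. Why could that happen here?

Answer. The ants may be switching to the eastward leg, which requires neither pheromone nor a familiar panorama. If seeds slow that run, extra travel time would masquerade as extra searching.

Question 2. Does turning a metre short of the bend rule this out?

Answer. It does not. Ants can switch after about two-fifths to four-fifths of the leg, so their bearing is what identifies retracing.

Question 3. How should she decide when to start the clock?

Answer. She should measure headings from each turning point and test successive segments within each group using Rayleigh's Z = nr², with n ants and mean resultant length r. Clustered headings whose 95% confidence interval covers east support retracing. Timing should begin with the segment where headings scatter, bearing in mind that small groups can hide direction. Evidence for switching is limited to one species, so she must check both groups before comparing times.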